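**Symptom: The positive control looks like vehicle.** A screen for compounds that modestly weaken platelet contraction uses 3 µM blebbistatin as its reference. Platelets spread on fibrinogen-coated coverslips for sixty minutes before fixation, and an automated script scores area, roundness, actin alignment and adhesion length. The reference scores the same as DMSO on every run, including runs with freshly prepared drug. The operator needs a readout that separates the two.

Switch the readout to molecular packing within adhesions and actin bundles, measured by super-resolution microscopy. Little myosin activity seems necessary to build a normal-looking cytoskeleton, so traction can fall by about half with no obvious change in shape. Sharper measurements of adhesion length will not rescue the assay.

1. Stain and image each donor's reference and vehicle together with identical settings, because labelling and acquisition affect both intensities and localisation counts. Choose regions blind in roughly 20 to 50 cells per condition.
2. Acquire phalloidin images by STED with pixels near 20 nm. Take profiles perpendicular to bundles, subtract background, and divide integrated intensity by width, always defined as full width at half maximum. The reference should give lower values.
3. Co-stain myosin IIA for STED, segment its clusters with a constant threshold, and record the median cluster intensity per cell. The reference should be dimmer.
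4. Label vinculin with Alexa Fluor 647 on separate coverslips for STORM, applying the same blinking correction throughout. Run DBSCAN inside adhesions, beginning with a 17 nm radius and a 15-point minimum. Check these against precision and background in controls, lock them, and verify that nearby values agree.
5. Report clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Look for bigger clusters with lower density. Localisations are not molecule counts.
6. Retain adhesion length, alignment and spread area as controls that should hardly move. Ragged outlines, lost alignment and extra actin nodules point to stronger inhibition.
7. Average within cells, then compare paired donor summaries. Verify the force loss on micropost arrays, since packing only reflects it indirectly.

These expected changes rest on limited pharmacological evidence. Estimate their size and the variation between donors in a pilot before restarting the screen.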